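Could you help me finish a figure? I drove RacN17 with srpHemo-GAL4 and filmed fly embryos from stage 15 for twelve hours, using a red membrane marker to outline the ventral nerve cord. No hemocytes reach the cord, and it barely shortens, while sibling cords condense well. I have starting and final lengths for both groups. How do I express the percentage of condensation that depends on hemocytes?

Such movies arise when hemocytes stranded in the head keep depositing collagen IV there. Guts herniate, cords deform, and condensation fails more severely than without hemocytes, so your percentage would be inflated.

Film a serpent mutant that forms no hemocytes instead. Confirm their absence everywhere, including the head, at stages 13–14 and later. Calculate S = (initial length − final length)/initial length, and report 1 − S(mutant)/S(control), analyzing damaged embryos separately. Evidence for the bias comes from few embryos, so show your RacN17 results alongside to check it.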